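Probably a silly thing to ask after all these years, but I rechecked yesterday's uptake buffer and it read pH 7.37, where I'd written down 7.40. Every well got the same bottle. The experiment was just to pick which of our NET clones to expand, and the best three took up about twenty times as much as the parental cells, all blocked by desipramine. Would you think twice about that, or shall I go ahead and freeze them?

Go ahead and freeze them. A difference of 0.03 pH units is within ordinary meter and temperature variation, and every well saw the same buffer, so your ranking stands. Twentyfold uptake over parental cells, blocked by desipramine, is convincing evidence of functional NET. Just note the reading in your notebook and bank several early-passage vials of all three clones, so you have backups if one loses expression.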